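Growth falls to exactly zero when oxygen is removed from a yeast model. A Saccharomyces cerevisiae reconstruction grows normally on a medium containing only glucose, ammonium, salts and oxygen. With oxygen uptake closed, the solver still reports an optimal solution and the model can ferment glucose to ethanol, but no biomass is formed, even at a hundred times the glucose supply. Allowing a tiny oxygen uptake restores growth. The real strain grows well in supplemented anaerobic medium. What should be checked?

Check sterols and unsaturated fatty acids first. Yeast needs oxygen to make both, which is why anaerobic medium usually contains about 10 mg/L ergosterol and 420 mg/L Tween 80. Your simulated medium has neither, and one unavailable biomass component blocks growth however much glucose you supply.

1. Open uptake of ergosterol, oleate and palmitoleate, and confirm that transport reactions exist. Some reconstructions also need zymosterol, lanosterol or other sterols because their biomass includes them.
2. Add the vitamins in the real medium, especially nicotinate, pantothenate and biotin, since making NAD and coenzyme A from scratch also needs oxygen.
3. Look for heme a in the biomass or cofactor reaction, and remove it for anaerobic runs. Its synthesis requires oxygen, and fermenting cells don't need it for respiration.
4. If growth is still zero, check that fumarate reductase and glycerol production are available to reoxidize cofactors, and that pyrimidine synthesis uses the fumarate-dependent Ura1 reaction.

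The quickest way to find the culprits is to close oxygen, add a temporary demand reaction for each biomass precursor and maximize each in turn, splitting pooled lipids into their components. Those stuck at zero are your blocks.

For Yeast8, the supplied anaerobic conversion script makes most of these changes. Keep supplement uptake small so it doesn't become a carbon source, and expect a yield near 0.1 g biomass per gram of glucose.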